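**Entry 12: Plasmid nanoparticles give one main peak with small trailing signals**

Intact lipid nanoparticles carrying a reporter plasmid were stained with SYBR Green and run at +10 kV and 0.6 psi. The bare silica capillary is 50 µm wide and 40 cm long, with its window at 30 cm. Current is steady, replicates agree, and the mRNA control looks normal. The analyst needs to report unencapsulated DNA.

**Likely cause.** Free plasmid is hidden under the particle signal. Intact particles take on the stain and, under normal polarity with pressure, migrate with DNA. Free mRNA does resolve, so that control offers no reassurance. Reporting "none detected" misses free DNA, while integrating the shared peak inflates it.

**Fix.** Suppress electroosmotic flow and reverse the polarity. These two changes matter most.

1. Rinse for one minute with dynamic neutral coating solution, omitting NaOH.
2. Fill with 25 mM Tris, pH 8.0, containing 1:10,000 SYBR Green.
3. Add 10% by volume of 1:100 dye to the intact sample.
4. Inject for 10 seconds at 1 psi.
5. Separate at **−10 kV with 0.6 psi forward pressure**, exciting at 488 nm and detecting at 520 nm.
6. Look for free DNA around 2–3 minutes and particles around 4–7.5 minutes.

**If peaks remain crowded.** Adjust the voltage-to-pressure ratio. Try 15–25 kV/psi first, although that range comes from normal polarity.

**Verify.** Spiking with plasmid should raise the first peak proportionally. Also incubate separate aliquots in 10–50% propanol for ten minutes at room temperature, then stain. Signal should move into the first peak. Select a propanol level on the release plateau. Avoid Triton, whose micelles might bind DNA or affect staining.

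**Report.** Read intact and disrupted aliquots against plasmid standards in their respective matrices, correct for dilution, and calculate 100 × free concentration / total concentration. Relative peak area overestimates the free fraction because enclosed DNA is dimmer, by an amount that depends on the formulation.

**Cautions.** Support is limited to plasmid of about 3 kb in a few formulations, so validate recovery, linearity and detection limits locally. The first peak may contain external DNA–lipid complexes. Retain normal polarity for free mRNA and for batch or ageing profiles, since reversal blurs particle subpopulations.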